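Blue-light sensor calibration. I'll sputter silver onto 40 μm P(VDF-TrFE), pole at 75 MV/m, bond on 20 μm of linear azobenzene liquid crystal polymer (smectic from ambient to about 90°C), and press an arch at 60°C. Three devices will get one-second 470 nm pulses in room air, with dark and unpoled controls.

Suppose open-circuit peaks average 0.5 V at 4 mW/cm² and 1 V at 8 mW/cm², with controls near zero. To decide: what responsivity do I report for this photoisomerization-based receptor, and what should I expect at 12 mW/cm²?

The smectic range ends near 90°C, so the thing to check is whether absorbed light could heat the polymer through that transition and deform the arch. A one-second pulse at 8 mW/cm² delivers 8 mJ/cm². The laminate is 60 μm thick, and at roughly 2 J/cm³ per kelvin its heat capacity is about 12 mJ/cm² per kelvin. Even with complete absorption and no losses, it warms by only about 0.7 K, or 1 K at 12 mW/cm². The transition is some 65 to 70 K above room temperature, far out of reach. Pressing at 60°C also stays within the smectic range.

Both points give the same ratio, 0.5/4 = 1/8 = 0.125 V per mW/cm², and the near-zero dark reading is consistent with a line through the origin. The silent unpoled control shows that the signal needs the poled film. This calibrates the whole device, including any pyroelectric contribution from that film, so the number holds without assigning all of the voltage to isomerization.

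Report a peak open-circuit responsivity of about 0.125 V per mW/cm² (125 V·cm²/W) for one-second, 470 nm pulses in room air, with the spread across the three devices.

At 12 mW/cm², expect about 1.5 V with the same pulse length and recovery interval. Label that value as a linear extrapolation from the measured range of 4 to 8 mW/cm².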